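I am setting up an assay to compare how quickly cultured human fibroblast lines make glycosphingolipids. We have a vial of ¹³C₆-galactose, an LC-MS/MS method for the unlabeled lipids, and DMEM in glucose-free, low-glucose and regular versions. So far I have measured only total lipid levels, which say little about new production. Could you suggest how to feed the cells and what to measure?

Your signal will arise as cells convert the tracer into UDP-galactose and build it into new lipids, so it depends on both precursor enrichment and ongoing synthesis.

Choose regular DMEM with 25 mM glucose. Removing competing sugar sounds helpful, but low-glucose and glucose-free media both reportedly give much weaker labeling, probably because fibroblasts need glucose to sustain synthesis. That evidence is only qualitative. You can check it with 24 hours at 0, 5 and 25 mM glucose and constant tracer, comparing labeled fraction and labeled amount per milligram of protein.

Seed about 100,000 cells per well in 12-well plates. The next day, without starvation, supply fresh growth medium with 2.5 mM tracer. Collect several time points between 7 and 38 hours, extracting 30–50 µg of protein per sample with internal standards.

For singly charged precursors, add 6.02 to m/z per labeled hexose. Sum M+6 and M+12 for lactosylceramide and GM3. Label also reaches UDP-glucose, so expect M+12 to hold over two-thirds of their labeled signal. Report the results as relative incorporation.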